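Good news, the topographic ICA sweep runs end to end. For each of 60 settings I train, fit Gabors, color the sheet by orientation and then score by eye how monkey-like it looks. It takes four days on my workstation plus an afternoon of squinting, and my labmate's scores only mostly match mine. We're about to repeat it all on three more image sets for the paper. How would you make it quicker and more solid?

I'd change what you score first. Monkey cortex is smoothly retinotopic, so its domains carry over into visual space. Topographic ICA is only locally retinotopic, so a convincing sheet can be salt-and-pepper there. Expect that, but check your 60 runs before training more.

Drop Gabor fits with mean absolute error above 12.5% of the filter's range, and plot units at their fitted centers, colored by orientation, unsmoothed. Split them into 4, 5, then 6 equal orientation ranges. Histogram each class's M centers in B ≈ M equal spatial bins and compute D = Σ p log(pB), where p is each occupied bin's fraction. Compare with 10,000 sets of M uniformly random points. Typical or low D means no detectable domains. High D could be uneven placement, so also shuffle orientations among centers.

Confirm this detects synthetic domains with realistic scatter, then freeze the scoring rule before opening the new image sets. Only if domains survive, compare column spacing, spectral peak sharpness, neighbor similarity and pinwheels per squared spacing (about 3.1) with monkey maps at matched resolution. Keep your eyes for a blinded check of the finalists.

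For speed, time one run to see whether training or fitting dominates. Initialize Gabor fits from each filter's zero-padded Fourier transform. Whiten each image set once and cache it, stop training when the objective and map stabilize, and run settings in parallel with one thread each. If you have a GPU, this model ports easily to PyTorch.

Then cut down to about 15 settings, spanning good and poor scores, with three seeds each. Widen the search if an image set's best setting lands on an edge. Rerun any winners with five to ten fresh seeds and report means and intervals, since the best score is partly luck. If everything is scrambled, report that, showing both maps.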